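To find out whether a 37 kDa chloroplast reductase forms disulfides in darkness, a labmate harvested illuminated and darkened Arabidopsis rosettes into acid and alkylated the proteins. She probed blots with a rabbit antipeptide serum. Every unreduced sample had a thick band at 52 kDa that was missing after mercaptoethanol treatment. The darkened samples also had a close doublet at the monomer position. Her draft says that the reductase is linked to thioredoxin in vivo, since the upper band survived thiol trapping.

The draft's claim is premature. That thick band sits with the Rubisco large subunit (RbcL), which can produce stronger nonspecific staining in the absence of reductant. Background can therefore vanish with mercaptoethanol just as a complex would. Trapping preserves thiol states but does not identify the protein being detected.

She should superimpose the blot on its total protein stain and compare the band's outline with RbcL. Most importantly, she should probe unreduced rosette extract from a knockout. A surviving band is off-target. Support for this artifact is narrow and its mechanism is unknown, so that direct check is needed.

Meanwhile, she can write: "A 52 kDa band in unreduced samples may reflect nonspecific detection of RbcL and was not assigned to the reductase."

The doublet is the better lead, because an internal disulfide usually makes a monomer run slightly faster. She should check that reduction collapses it, that darkness favors the faster form, and that 5–10 mM DTT favors the slower one. A variant lacking the cysteines should not shift.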